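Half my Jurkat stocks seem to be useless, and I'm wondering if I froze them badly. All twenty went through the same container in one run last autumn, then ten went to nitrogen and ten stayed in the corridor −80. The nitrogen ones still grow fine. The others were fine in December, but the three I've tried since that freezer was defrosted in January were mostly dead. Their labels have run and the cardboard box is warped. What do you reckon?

Your freezing was almost certainly fine, since the nitrogen vials came from the same run and still grow. I reckon the other box thawed, at least partly, during the January defrost and was then refrozen. The timing fits, and the labels and cardboard show that it got wet. Sitting warm in DMSO followed by uncontrolled refreezing would kill most of the cells.

I'd write off the rest of that box. Thaw one nitrogen vial, keep the culture between about 100,000 and one million cells per mL, and rebank while it is in log phase and over 90% viable, ideally after a mycoplasma test. Freeze around five million cells per 1 mL vial in your previous medium, or 90% serum with 10% DMSO, using the same container. Move them to nitrogen the next day and test one a week later. Split the bank between two tanks if you can, and keep only short-term working vials at −80.

If you do need to rescue a damaged vial, spin out the DMSO and culture it in a small volume with 20% serum for a week or two. I wouldn't bank from those survivors, as they may no longer represent the original population.

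Do ask where the boxes sat during the defrost, and warn the other users, because their samples may have thawed too.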